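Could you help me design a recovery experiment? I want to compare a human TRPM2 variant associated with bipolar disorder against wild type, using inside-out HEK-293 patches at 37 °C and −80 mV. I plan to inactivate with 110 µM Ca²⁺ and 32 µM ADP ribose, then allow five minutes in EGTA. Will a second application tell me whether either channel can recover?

EGTA alone won't settle it, because even wild type stays inactivated there. Its current can partly return in ligand-free, Mg²⁺-free 10 mM CDTA, although this is sparsely documented and may not hold for your variant. Trapped Ca²⁺ is the likely obstacle. Give separate patches five ligand-free, Mg²⁺-free minutes in EGTA, plain CDTA, or CDTA loaded to about 1 nM free Ca²⁺, then test briefly. Don't equate recovered channels with fresh ones, as their inactivation seems far quicker. Use EGTA if it works, and otherwise compare genotypes in whichever CDTA wash restores wild type.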